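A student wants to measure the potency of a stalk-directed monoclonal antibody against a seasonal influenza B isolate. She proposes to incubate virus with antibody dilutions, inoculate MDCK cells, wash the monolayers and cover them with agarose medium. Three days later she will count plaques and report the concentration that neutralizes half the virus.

**Which step deserves another look?**

The wash followed by antibody-free agarose does. Plaques need repeated rounds of infection, and her antibody would be missing for nearly all of them. In influenza A focus assays on MDCK-SIAT1 cells, this kind of removal makes at least one stalk antibody about 3- to 17-fold less potent against some viruses. That finding does not establish an effect in influenza B plaques, but it justifies looking.

**How can she find out?**

She should preincubate two identical dilution series in triplicate, each with untreated controls. One receives overlay with the matching antibody concentrations, added once the agarose has cooled enough, and the other receives plain overlay. Dividing the washout EC50 by the continuous EC50 gives the shift in her system.

**What should she report?**

With antibody present throughout, a missing plaque could reflect either blocked entry or restricted spread, so "neutralizes half the virus" claims too much. She should use continuous exposure as her main format and report a plaque reduction EC50 with the antibody timing stated.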